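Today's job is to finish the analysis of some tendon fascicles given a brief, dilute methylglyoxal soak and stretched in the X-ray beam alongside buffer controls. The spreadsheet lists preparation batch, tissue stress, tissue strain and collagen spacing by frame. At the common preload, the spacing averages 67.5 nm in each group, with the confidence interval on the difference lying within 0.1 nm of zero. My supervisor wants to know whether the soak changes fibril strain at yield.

The matching preload spacings are what I needed to see. Heavy methylglyoxal treatment can take 1–2 nm off the starting period, and fibrils then show extra strain just by returning to the spacing at which controls began. Here any shift is within about 0.1 nm, which is small against the roughly 2.4 nm that native tendon gains by yield. The groups have the same starting line, so I can normalise as usual.

I'll calculate (D − D₀)/D₀ with each fascicle's own preload spacing as D₀. Next I'll find tissue yield by the 0.2% strain offset and read the fibril strain in that frame, making sure that a single peak describes the reflection. If one has split, I'll fit two Gaussians and report both populations. Then I'll model yield strain with treatment and preparation batch as factors.

My supervisor will get the percentage strain for each group and the difference with its confidence interval. A clear difference can be read directly as a change in how far the fibrils stretch.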